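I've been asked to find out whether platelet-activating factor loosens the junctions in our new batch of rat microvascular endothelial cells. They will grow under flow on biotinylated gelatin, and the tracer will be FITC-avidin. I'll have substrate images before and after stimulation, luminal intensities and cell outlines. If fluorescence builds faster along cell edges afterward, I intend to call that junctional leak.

Could the signal mislead me? It could with streptavidin quantum dots, which read higher than smaller proteins on these monolayers even when junctions are sound. But my tracer is avidin, an albumin-sized protein, and its faster deposition along borders after an inflammatory stimulus does indicate junctional leak.

I'll stay within the linear, unsaturated range, fit both slopes, divide each by luminal intensity and multiply by volume over wall area. If the rate rises and the overlay puts the deposits at cell borders, I'll report junctional leak as planned.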